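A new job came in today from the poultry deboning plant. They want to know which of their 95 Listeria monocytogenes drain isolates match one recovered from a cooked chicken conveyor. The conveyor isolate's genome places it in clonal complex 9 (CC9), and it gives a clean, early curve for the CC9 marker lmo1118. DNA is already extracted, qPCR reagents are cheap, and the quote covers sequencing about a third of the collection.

I should rule out a drain isolate only when it is clearly positive for a different complex. The conveyor isolate's curve cannot vouch for its relatives, because lmo1118 can vanish from otherwise almost indistinguishable members of a clone. So I will take CC9 negatives through assays for the plant's other complexes in order of prevalence. Each cycle threshold cutoff will sit just beyond my early positive controls, checked against known negatives at matching DNA input. Anything borderline or blank throughout gets sequenced, together with a spread of CC9 positives, for comparison with the conveyor genome.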